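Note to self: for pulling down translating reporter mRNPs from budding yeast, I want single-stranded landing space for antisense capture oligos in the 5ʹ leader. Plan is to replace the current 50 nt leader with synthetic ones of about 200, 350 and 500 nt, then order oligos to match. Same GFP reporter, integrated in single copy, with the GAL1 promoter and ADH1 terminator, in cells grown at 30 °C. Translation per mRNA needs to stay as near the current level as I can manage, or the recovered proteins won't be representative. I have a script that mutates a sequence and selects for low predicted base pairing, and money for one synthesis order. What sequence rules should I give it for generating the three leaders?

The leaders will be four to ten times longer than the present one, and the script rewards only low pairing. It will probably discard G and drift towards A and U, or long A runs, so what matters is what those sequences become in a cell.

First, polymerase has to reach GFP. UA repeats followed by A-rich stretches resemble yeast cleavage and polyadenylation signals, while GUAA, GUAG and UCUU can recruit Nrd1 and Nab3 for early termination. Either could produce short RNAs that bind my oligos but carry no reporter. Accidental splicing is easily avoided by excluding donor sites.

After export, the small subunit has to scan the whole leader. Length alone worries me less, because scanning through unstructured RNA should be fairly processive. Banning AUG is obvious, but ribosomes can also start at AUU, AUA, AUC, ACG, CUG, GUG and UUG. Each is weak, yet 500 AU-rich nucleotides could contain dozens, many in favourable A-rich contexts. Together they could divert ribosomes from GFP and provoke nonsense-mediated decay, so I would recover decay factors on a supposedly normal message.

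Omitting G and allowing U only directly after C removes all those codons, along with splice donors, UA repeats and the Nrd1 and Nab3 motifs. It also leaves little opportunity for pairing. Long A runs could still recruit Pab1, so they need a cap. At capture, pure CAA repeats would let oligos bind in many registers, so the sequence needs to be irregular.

These restrictions all push the script towards C, and I have not asked whether C is neutral. Any short motif favoured by that bias will multiply as the leader grows, unseen by the folding score. That is as far as logic goes. Which motifs matter rests on limited experimental evidence about yeast translation, where UCC and ACCAC tend to be repressive. How much they cost on their own is uncertain, since sequence near the cap may also alter recruitment, but excluding them before synthesis is free.

I will forbid CC throughout the new sequence and its joins, removing both motifs. The inserts will be mostly A, with isolated Cs, occasional U after C, no G and no A run longer than four. The present first 45 nt and the start codon context stay fixed, with no upstream starts created at the joins. Within those rules, the script will minimise pairing over the full mRNA and keep the capture sites distinctive in each of three nested leaders.

Measuring GFP per full-length mRNA against the current reporter will reveal any remaining repression before I buy oligos. I am moderately confident of only a modest loss, smallest at 200 nt and perhaps twofold in the longer leaders.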